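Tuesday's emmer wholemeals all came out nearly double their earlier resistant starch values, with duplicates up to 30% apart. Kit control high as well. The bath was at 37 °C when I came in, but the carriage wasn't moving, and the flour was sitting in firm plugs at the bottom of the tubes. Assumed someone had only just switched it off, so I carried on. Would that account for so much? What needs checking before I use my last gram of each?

Yes, that could account for all of it. Unshaken flour packs down, so digestible starch escapes the enzymes and is counted, unevenly, as resistant. Firm plugs suggest the carriage was still for hours, so discard Tuesday's results.

Before using your emmer:

- Check the timer, drive belt and carriage, then confirm the bath shakes overnight under load.
- Run the control and a spare wholemeal in duplicate, vortexed and laid along the direction of travel at your method's speed (usually 200 strokes per minute).
- If they stay suspended but the control remains high, make fresh enzyme solution and check the buffer pH.

Once the control is in range and duplicates agree, repeat the emmer in duplicate at 100 mg, leaving 800 mg of each. Tape a "running overnight" note over the switch.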